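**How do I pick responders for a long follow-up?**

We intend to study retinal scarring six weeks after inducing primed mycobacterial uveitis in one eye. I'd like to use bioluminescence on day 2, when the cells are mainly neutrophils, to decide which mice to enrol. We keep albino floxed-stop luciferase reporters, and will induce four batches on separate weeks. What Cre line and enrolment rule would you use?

**Best answer**

Sorting animals by brightness assumes that the light belongs to the lesion. With an inherited reporter, some can come from healthy tissue alongside it. A strong background hides true positives, while a variable one lets negatives pass on bright days.

In your screen, that extra light comes from the head around the eye. The tempting line, S100A8-Cre, labels neutrophils but doesn't consistently reveal which eye is inflamed until the globes are removed. Emission from skin is a possible, unproven reason. You would discard good responders, and a raw flux cutoff could also admit different sorts of mice each week.

Go with LysM-Cre. Enrolment needs contrast in a live mouse, and on the modest evidence available this broader myeloid driver supplies it. Dilate the pupils, cover the ears and snout, and begin imaging ten minutes after luciferin. Average three or four frames, then take injected-eye flux minus fellow-eye flux over head-fur flux from that sitting. Set your cutoff above the baseline and sham range in a pilot, and confirm by optical coherence tomography that the mice passing it have uveitis.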